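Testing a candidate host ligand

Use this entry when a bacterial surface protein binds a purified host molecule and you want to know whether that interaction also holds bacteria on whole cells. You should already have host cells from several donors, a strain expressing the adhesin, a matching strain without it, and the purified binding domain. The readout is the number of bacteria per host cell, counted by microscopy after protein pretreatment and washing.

Adherence counts include every retained bacterium, whatever holds it. A self-associating domain may therefore hide ligands yet supply replacement attachment sites, even without added zinc.

1. Look up whether the adhesin's family promotes aggregation or biofilm, since that makes self-association plausible.
2. If so, block with a different adhesin sharing the ligand, to avoid those replacement sites.
3. Include buffer and equimolar own-domain and nonbinding controls to establish specificity.
4. Record clumping alongside totals, because unchanged totals with new clumps leave the ligand in contention.

Evidence for such bridging is thin, so test whether immobilised domain selectively captures adhesin-positive bacteria.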